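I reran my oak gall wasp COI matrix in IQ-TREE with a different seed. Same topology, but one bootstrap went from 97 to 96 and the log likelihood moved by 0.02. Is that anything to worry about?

No, that's ordinary variation between runs, and getting the same topology twice is reassuring.

The seed controls which sites are resampled for the bootstrap, so support values wobble a little. With 1,000 replicates, sampling error alone is about half a percentage point at that level, and 97 and 96 mean the same thing. Both clear the usual threshold of 95 for ultrafast bootstraps, as well as 70 for standard ones. The likelihood moves because IQ-TREE stops refining branch lengths and model parameters once the gains become tiny, and different runs stop in slightly different places. A difference of 0.02 is negligible.

To finish up:

1. Keep the run with the higher log likelihood (the less negative one), and take all the support values from that run.
2. Report the IQ-TREE version, the model, any partitions, and the type and number of bootstrap replicates.
3. Save the alignment with the log file, which records the command and seed you'd need to repeat the analysis.

There's no need for another run before you make the figure.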